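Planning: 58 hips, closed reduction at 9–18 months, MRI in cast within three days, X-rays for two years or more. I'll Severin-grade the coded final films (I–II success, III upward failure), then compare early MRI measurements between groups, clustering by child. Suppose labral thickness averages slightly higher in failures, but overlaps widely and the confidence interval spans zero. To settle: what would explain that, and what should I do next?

Your labral number starts as a few millimetres of deformable tissue, freshly compressed by reduction. MRI turns that into a handful of pixels, and the thickness measurement leaves behind inversion, head seating and acetabular shape. Years of remodelling then intervene, during which a thick labrum can flatten and a well-seated hip can remain dysplastic. Only a weak link to the final film need survive.

That film then becomes a Severin grade, and readers can disagree at the II–III boundary, especially in young children. Coding prevents bias from knowing the MRI, but random misgrading still pulls the groups together. As a rough illustration, having one hip in ten in each group wrongly assigned shrinks the difference by a fifth. That could cost you borderline significance, but turning well-separated groups into widely overlapping ones would take much heavier misgrading, including of obvious cases.

Finally, the grades become two small groups. With perhaps 15 failures, your interval would be roughly ±0.6 standard deviations, and somewhat wider after clustering, so a modest association could easily go unresolved.

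The likeliest explanation is that early labral thickness has little or only modest bearing on outcome and is a poor predictor for an individual hip. Report the difference and interval, without claiming either a trend or proof of no effect, and don't derive a treatment cutoff. Have a second reader grade the films, check thickness against continuous acetabular index, and account for any secondary surgery. Pursue a larger, longer study only if the interval's upper end would matter clinically.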